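A membrane stain is meant to show you how the nerves on a fly's flight muscles are faring with age. In mutants that fly poorly, those branches often hold their length or grow while their synapses deteriorate. The stain marks membrane with or without intact synapses, so it misses the decline.

Now take Hydra, whose cells swallow fluid using little cups. Add gadolinium and you see many more cups, but no detectable gain in dye-filled vesicles, for reasons still unresolved. Budget your animals from cups and you'll run short. In both cases, you've counted a structure and assumed its performance.

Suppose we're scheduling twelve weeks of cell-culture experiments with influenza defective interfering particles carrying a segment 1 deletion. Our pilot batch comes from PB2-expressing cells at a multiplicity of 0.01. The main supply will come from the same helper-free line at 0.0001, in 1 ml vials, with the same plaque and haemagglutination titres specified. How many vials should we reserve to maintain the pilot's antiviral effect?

You'd like to divide the units needed by the units per vial. But that converts presence into performance, and wherever an item can be counted without being able to work, the budget comes out too optimistic. Our titres are the branches and cups, and suppression is the synapse or the filled vesicle. We could book twelve weeks of work around doses that do too little.

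The cells provide PB2, so growth doesn't require the interfering segment, and neither titre has to follow it. At 0.0001 you can get ordinary titres, much less interfering RNA and over tenfold weaker suppression. Probably particles missing the segment multiply, with little co-infection to restore it.

That figure isn't a dose correction. Before fixing the schedule, compare dilutions of both batches in non-complementing cells, challenged at 0.01, and check their deletion-junction RNA. Then reserve vials according to the volume that reproduces the pilot's suppression.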